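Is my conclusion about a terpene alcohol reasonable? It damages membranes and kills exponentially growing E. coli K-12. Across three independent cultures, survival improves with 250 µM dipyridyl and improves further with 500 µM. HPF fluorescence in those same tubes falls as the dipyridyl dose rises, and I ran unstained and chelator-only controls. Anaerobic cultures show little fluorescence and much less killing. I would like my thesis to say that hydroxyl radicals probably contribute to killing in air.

Best answer: Yes, your data support that sentence.

Chelator experiments become hard to read when dipyridyl fails to suppress the radical signal in treated cells. With a membrane-active compound it can even increase fluorescence, DNA damage and killing, while doing no harm alone. Experience differs between compounds and labs, which is why you should always look at the probe in the tubes that received both agents.

You have that measurement, and the signal went down as survival went up. The adverse interaction is therefore not what you are seeing. Removing oxygen also reduced killing, which supports the same conclusion without involving a chelator.

Go ahead with the normal analysis. For each dipyridyl dose, calculate log10(CFU without terpene / CFU with terpene), and plot it beside the HPF values and the anaerobic comparison. You could write, "Iron chelation and oxygen removal each reduced HPF fluorescence and killing, consistent with a contribution from hydroxyl radicals." Keep that measured wording because HPF is not perfectly specific, and state the terpene dose and growth phase you used.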